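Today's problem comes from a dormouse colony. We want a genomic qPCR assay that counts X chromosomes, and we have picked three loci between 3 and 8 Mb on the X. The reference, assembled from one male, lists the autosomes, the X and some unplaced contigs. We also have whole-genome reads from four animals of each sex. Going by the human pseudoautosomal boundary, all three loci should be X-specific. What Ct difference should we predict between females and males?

Predict nothing from those coordinates yet. That male had a Y, and megabases of it may be assembled into his X, so females could lack your target entirely. Normalise each animal's reads to its autosomal depth, keep the zeros, and divide female by male depth in windows around each locus. A ratio near two predicts females one cycle earlier. Near one, expect equal Cts. Below about 0.3, suspect Y, expect no specific female product, and confirm by PCR in both sexes. True Y can miss that cutoff, so test doubtful loci too.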